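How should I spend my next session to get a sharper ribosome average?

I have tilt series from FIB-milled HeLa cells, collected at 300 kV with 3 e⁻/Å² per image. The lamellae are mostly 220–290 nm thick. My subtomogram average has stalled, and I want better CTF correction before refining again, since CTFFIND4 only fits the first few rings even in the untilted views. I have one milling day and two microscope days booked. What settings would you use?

Best answer: The usual move is a longer exposure, but across roughly 1–9 e⁻/Å² that buys a higher confidence score while untilted lamella fits reach about the same resolution. Their reach follows local thickness, probably because the spread of defocus through the slab blurs the outer rings.

Put your effort into the milling day. Plot each series' untilted fit resolution against its tomogram thickness, and mill to the thickness that meets your needs, with 180 nm as a provisional ceiling. The link is correlational, so confirm that the thinner lamellae fit further before refining.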